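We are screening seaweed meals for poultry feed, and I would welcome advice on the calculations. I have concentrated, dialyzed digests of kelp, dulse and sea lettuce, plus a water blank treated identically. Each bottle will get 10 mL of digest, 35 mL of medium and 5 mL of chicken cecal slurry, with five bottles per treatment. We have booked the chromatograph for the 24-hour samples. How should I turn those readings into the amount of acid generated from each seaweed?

Book more instrument time, because you also need to know where each bottle began. Dialyzed digests can bring acids with them, and a blank without seaweed cannot reveal that contribution. Imagine succinate finishing at 3 mM with kelp while the blank stays at zero. That looks like production, yet if the kelp bottle began at 5 mM, there was a net loss of 2 mM.

Here is how I would run it.

1. Set aside some of each uninoculated digest, the medium and the slurry for acid analysis.
2. Inoculate, mix and immediately sample each bottle, blanks included. Spin the samples down straight away and freeze the liquid. Give this priority over every other addition, and do it for all three seaweeds, however similar they seem.
3. Collect further samples at around 5, 10 and 16 hours, then at 24. Succinate and formate may peak well before the end.
4. Check each acid's starting level against the blank's.
5. Subtract each bottle's starting concentration from its later readings. Then subtract the blanks' average change over the same interval. What remains is the seaweed's effect on the balance of production and consumption.
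6. Verify the starting levels using the materials you set aside. With your volumes, the expected concentration is 0.2 × digest + 0.7 × medium + 0.1 × slurry. If the measured value differs much, look at sampling delays, dilutions and the assay.
7. Present the net effects with their uncertainty and the starting levels. Five closely matching bottles can all contain the same carried-over acid.

The evidence that acids persist through dialysis is slim, and I cannot tell you how much to expect with seaweed. Steps 4 and 6 will answer that. If the starting gaps are trivial next to the differences you want to detect, simply subtracting the blank's endpoint will be adequate.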